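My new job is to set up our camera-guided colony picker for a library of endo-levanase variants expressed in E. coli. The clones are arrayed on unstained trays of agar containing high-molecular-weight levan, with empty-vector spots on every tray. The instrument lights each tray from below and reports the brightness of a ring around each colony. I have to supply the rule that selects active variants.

A threshold that accepts only brighter rings would assume that digestion always clears the agar. Partial levan digestion can increase turbidity, so excellent variants could appear darker in transmitted light.

My rule must work in both directions. I will subtract distant background from each ring and flag values above or below the empty-vector range, keeping the sign. I will also use several narrow rings, because a clear centre and cloudy rim could cancel in one average.

The basis for expecting this is narrow, covering a single enzyme and substrate preparation, so a pilot tray comes first. I will melt plugs from bright zones, dark zones, borders, distant agar and control spots at 100°C. Then I will separate 0.5 µL samples by silica thin-layer chromatography beside levan and small sugar standards, and stain them. Oligosaccharide ladders found only around flagged clones would justify the rule.

I will not rank the picks by brightness. Their ranking must come from initial rates of reducing-sugar release in liquid.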